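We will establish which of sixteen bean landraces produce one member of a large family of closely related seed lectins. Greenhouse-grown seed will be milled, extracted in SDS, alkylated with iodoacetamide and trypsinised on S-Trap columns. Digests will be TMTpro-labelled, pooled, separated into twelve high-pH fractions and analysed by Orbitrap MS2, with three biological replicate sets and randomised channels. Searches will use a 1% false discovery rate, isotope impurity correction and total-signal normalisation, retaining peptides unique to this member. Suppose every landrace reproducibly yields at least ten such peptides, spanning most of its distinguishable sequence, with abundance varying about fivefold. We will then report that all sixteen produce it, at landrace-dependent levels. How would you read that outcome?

Let us take one lectin peptide from the seed to its reporter signal. SDS should extract the protein well, and although glycosylation or incomplete digestion could hide some peptides, that would not create false presence. Could the peptide belong to a relative? An uncatalogued variant might explain one or two matches, but ten spanning most of the distinguishing sequence make a good case that this member is there.

The difficulty is that we then pool the landraces. The fragments that identify the peptide come from the mixture, so they show only that at least one landrace supplied it. Our sole link to each individual landrace is the intensity in its reporter channel.

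Those reporters come from everything admitted through the isolation window. Any co-isolated peptide releases the same tags, and bean digests are rich in phaseolin and related lectins shared across landraces. A landrace making none of our protein can therefore show signal for all ten peptides. Sequence uniqueness does not make the reporters unique, and a true contrast between absent and abundant could easily be compressed to fivefold.

Twelve fractions reduce this interference without eliminating it. Impurity correction handles isotopic spill between tags, while the false discovery rate governs identifications, so neither removes it. Normalisation only rescales the background. Because the interfering peptides travel with each sample, they can also reproduce across replicates and randomised channels.

I would read the outcome as strong evidence that some landraces produce this lectin, probably at different levels, with a substantial risk that the lowest produce none. I am confident these data alone cannot establish all sixteen. Before reporting that, we should run each landrace's unlabelled, unpooled digest by targeted MS for several unique peptides, matching fragments and retention times to heavy standards, with blanks between injections.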